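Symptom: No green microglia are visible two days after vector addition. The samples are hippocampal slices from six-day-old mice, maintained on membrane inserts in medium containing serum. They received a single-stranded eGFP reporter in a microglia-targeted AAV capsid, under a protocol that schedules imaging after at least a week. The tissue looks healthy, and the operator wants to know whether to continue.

Action: Keep waiting. A week is excessive for neonatal mouse microglia isolated by shake-off and grown in serum, where single-stranded CBh AAV-DJ at 5 × 10^4 genomes per cell gives dim, uniform expression within two days without detectably raising inflammatory markers. Success varies between laboratories, so pilot that recipe before using it. Your microglia remain inside slices, where that timetable cannot be assumed and early darkness is unremarkable. Retain the targeted capsid, image on schedule, and confirm the labeled cells' identity with Iba1 staining.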